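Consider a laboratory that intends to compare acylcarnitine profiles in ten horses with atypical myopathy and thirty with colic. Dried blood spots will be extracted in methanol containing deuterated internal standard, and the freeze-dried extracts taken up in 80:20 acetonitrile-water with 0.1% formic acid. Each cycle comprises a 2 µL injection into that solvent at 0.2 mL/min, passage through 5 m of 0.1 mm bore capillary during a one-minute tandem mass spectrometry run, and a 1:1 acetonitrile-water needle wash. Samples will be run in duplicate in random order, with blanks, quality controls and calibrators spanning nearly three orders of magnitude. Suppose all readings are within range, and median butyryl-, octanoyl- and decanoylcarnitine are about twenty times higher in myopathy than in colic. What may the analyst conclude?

This is flow injection with a one-minute run, so concentrated and dilute extracts follow each other closely through the same needle and tubing. Could residue from one inflate the next enough to matter?

Five metres of 0.1 mm bore capillary holds about 39 µL. At 200 µL/min, the sample passes through in about 12 seconds, and each run flushes the line with roughly five times its volume. Butyryl-, octanoyl- and decanoylcarnitine dissolve readily in acidified 80% acetonitrile and have little tendency to stick under these conditions. The needle is also washed every cycle, and the blanks would reveal any appreciable residue.

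The direction of the error matters too. In a randomised sequence, the main effect of carryover would be to raise a colic reading that happened to follow a myopathy sample, narrowing the difference between groups. As a rough illustration, even 1% carryover from a sample twenty times more concentrated would raise the next reading by 20%. Only about a quarter of colic injections will follow a myopathy injection, so the colic median would move much less than that. Residue from a colic sample would add almost nothing to a myopathy reading. Carryover therefore cannot account for a twentyfold difference.

With readings inside the calibrated range and a deuterated internal standard to correct for variation in response, the analyst may take the result at face value. Median blood butyryl-, octanoyl- and decanoylcarnitine are about twenty times higher in these horses with atypical myopathy than in those with colic. This accumulation of short- and medium-chain acylcarnitines is consistent with impaired mitochondrial fatty acid oxidation, as expected from the acquired multiple acyl-CoA dehydrogenase deficiency of the disease, and it supports using the profile to help distinguish the two conditions.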